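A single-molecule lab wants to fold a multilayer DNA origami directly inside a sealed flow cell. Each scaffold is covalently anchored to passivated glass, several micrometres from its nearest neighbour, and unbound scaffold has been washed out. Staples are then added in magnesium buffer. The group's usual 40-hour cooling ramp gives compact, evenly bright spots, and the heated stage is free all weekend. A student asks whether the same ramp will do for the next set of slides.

Yes, keep the ramp. The reason follows from the two reactions that can occur during an anneal.

Folding joins a scaffold to staples. With staples in excess, its rate is roughly k(T) times the concentration of unfolded scaffold. It often finishes within hours, across a narrow temperature window.

Association joins two folded objects. In solution, its initial rate scales with the square of their concentration, and it can continue after folding ends. This is the likely reason that long ramps in tubes give extra multimers. There, you would locate the window by time-resolved light scattering, anneal only within it, and cool quickly.

Here, each scaffold is fixed to the glass, and the unbound ones are gone. An object tens of nanometres across cannot reach a neighbour micrometres away, so the association term is effectively zero. Extra warm hours cost only stage time, which is available.

Run the 40-hour program, rinse out the free staples, and check the spots as usual. Shortening it would prevent no multimers on these slides.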